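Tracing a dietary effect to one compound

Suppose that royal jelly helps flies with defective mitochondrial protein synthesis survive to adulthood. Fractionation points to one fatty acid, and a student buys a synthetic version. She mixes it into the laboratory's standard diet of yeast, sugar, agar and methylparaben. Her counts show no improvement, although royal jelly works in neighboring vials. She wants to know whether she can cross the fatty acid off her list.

Rejection would be premature, because the diet may be concealing a benefit. Methylparaben, also called nipagin, is a preservative that can harm mitochondria. If the synthetic preparation is mildly toxic too, their combined burden could offset rescue. An ingredient shared by all vials can therefore affect treatments unequally, and the success of royal jelly does not exclude this.

Prepare fresh diet with and without methylparaben. On each, rear mutants and healthy flies with no supplement, the fatty acid or royal jelly, holding dose and delivery constant. Begin with at least five vials of 25 first-instar larvae per condition, and record microbial growth.

For each diet, benefit is supplemented survival minus unsupplemented survival. Masking is the benefit without preservative minus the benefit with it. Estimate its confidence interval using vials as replicates. Poorer survival in supplemented healthy flies warns of adverse effects.

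If the fatty acid beats its preservative-free control, it is sufficient for rescue on that diet. If it still fails, examine purity, dose, uptake and combinations. Evidence for masking is limited to one fly mutant, and the mechanism is untested, so each new case needs this check.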